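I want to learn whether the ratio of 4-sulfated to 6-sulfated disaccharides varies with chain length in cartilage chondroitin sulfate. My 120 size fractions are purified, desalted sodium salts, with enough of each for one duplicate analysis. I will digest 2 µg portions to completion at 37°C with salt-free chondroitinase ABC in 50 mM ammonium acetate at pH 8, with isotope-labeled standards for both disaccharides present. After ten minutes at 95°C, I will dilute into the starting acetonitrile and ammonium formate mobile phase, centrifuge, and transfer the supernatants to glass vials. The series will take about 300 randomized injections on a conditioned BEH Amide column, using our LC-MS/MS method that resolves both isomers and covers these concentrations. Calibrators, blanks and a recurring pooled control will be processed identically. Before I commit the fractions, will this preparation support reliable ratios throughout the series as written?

A ratio is vulnerable to anything that treats the two isomers differently. Chondroitinase ABC can release them at different rates, but digestion to completion removes that concern, and ammonium acetate at pH 8 suits the enzyme. Heating could destroy a little product, and some could go down with the protein pellet in acetonitrile or stick to the glass. Each isomer has its own labeled standard present before those steps, however, so such losses should cancel.

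Could anything accumulate over 300 injections? The fractions are desalted, the enzyme is salt-free and the buffer is volatile. Sodium counterions from 2 µg of polymer amount to only about 8 nanomoles per digest, and just part of that is injected. Heating and centrifugation remove most of the protein. I see little to foul the source or shift retention, and dilution into starting mobile phase favors good peak shape on the amide column.

The series may last days, but the enzyme has been inactivated and the disaccharides should be stable in that solvent. Evaporation and changes in detector response affect analytes and standards together. Randomization keeps any remaining drift from imitating a trend with size, and the pooled control would reveal it. Duplicates take 240 injections, leaving about 60 for calibrators, blanks and controls.

The standards cannot account for parts of a chain that never become the measured products. The nonreducing end yields a saturated sugar, and the innermost disaccharide generally stays with the linkage region. Those ends are a larger share of short chains, so my ratio describes the released internal disaccharides. That is the usual meaning of this measurement, and it still answers whether their sulfation varies with length.

I am confident that the preparation will support reliable ratios, with ordinary instrument trouble the main remaining risk and controls already in place to catch it. An extra cleanup would add handling and losses to scarce samples without removing anything troublesome. I will commit the fractions and run the series as written.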